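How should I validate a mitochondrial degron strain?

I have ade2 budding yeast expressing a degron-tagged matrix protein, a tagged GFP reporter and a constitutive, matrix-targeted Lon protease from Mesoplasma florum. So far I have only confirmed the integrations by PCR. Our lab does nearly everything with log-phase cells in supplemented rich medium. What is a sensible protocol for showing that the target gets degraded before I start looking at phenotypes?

Best answer: Your lab's routine is likely to give a false negative. Although the protease is constitutive, ade2 cells show degradation only when they run low on adenine and slow down. Steps 1 and 2 matter most.

1. Prepare synthetic medium from 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L of every other standard amino acid and 7.6 mg/L para-aminobenzoic acid. Add 76 mg/L uracil for a ura3 strain. Never top up the adenine to prevent pigment, since 50 mg/L blocks degradation.

2. Inoculate a fresh colony into 5 mL in a 50 mL tube. Grow for 16–18 hours at 30°C and 180 rpm without diluting back. Short cultures miss the effect, which takes five to six hours just to begin from OD600 0.2.

3. If you need a defined start instead, grow with 50 mg/L adenine to OD600 1.2–1.5 and keep an uninduced sample. Wash, then resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine. Sample hourly, expecting loss after 2–3 hours, and collect at about 4.

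4. Harvest protease-free, degron-free and high-adenine controls at the same time. Untagged mitochondrial GFP gets brighter during induction, so a before-and-after comparison alone misleads.

5. Look for reddening, then confirm GFP loss by microscopy before collecting. The red vacuolar pigment fluoresces in the mCherry channel, so don't mistake it for a marker.

6. Blot for the target. If it also lives outside mitochondria, use isolated mitochondria treated with proteinase K, or the other pool may conceal the loss.

7. For phenotypes, replace the PIM1 coding sequence with the targeted protease. This is less efficient but gentler than ADH1-driven expression, which alters nucleoids and mildly impairs respiratory growth. Include a protease-only strain, because Cox2 and mitochondrial DNA levels can change.

The mechanism is unknown, and the evidence is mainly reporter imaging in W303 ade2. Adenine prototrophs and unsupplemented YPD are untested, so check the reporter before relying on either.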